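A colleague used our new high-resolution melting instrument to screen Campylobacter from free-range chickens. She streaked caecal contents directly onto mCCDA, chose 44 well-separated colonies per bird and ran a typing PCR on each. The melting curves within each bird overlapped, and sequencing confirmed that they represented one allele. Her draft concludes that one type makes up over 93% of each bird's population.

Deeply sequence porA amplicons from the caecal contents and from a harvest of the entire plate, confluent growth included, before making this claim. Use the former for approximate abundance and the latter for culturability.

Her calculation describes pickable colonies alone, whichever instrument types them. Direct plates often support another abundant type that picking misses, and the sole type picked may supply just a fifth or so of direct reads. Screening more colonies cannot fix this. For now, she should report one type among 44 colonies, with dominance unknown and other abundant types possible.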